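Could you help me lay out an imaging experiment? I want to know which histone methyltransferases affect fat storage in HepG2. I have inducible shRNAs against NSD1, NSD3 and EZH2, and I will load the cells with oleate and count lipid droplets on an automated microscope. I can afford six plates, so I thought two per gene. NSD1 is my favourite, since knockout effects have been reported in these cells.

Hold the NSD1 plates for now. HepG2 has roughly a hundredth as much NSD1 mRNA as TBP mRNA, or less, and TBP itself is only modestly expressed. Any droplet change would probably be noise or a hairpin hitting something else. The reported phenotypes remain unexplained and cannot vouch for your cells.

First, measure all three targets in your uninduced stock by western blot and RT-qPCR, with an expressing line and a reaction lacking reverse transcriptase as controls. Then share the plates among targets whose correctly sized bands fade on induction. If NSD1 is undetectable, pursue it in cells that make it.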